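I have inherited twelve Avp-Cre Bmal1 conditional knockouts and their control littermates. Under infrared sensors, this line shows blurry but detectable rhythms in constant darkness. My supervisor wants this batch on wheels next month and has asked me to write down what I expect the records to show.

My instinct says that wheels will tidy things up, but I should predict the reverse. Although this genotype usually retains a weak home-cage rhythm, most animals lose rhythmic running after some 10–20 days of darkness. I will therefore record for four weeks and give each mouse separate chi-square periodograms for its opening and closing ten days, since pooling lets early cycles conceal a later collapse. Labs disagree on this, and the wheel itself may not be responsible, so I will check with simultaneous infrared recording and some cages without wheels.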